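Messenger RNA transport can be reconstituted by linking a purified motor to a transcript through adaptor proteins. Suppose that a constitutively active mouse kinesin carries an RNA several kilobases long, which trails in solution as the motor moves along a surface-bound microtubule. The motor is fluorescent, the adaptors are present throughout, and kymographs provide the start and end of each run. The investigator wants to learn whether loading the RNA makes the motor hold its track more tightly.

Longer runs would not by themselves show a tighter grip. It is tempting to argue that, because drag is negligible, any change must originate in the motor. Yet a visible run ends only when the motor escapes the microtubule. Escape over a distance x takes about x²/(2D), and a bulky cargo lowers the diffusion coefficient D. The detached motor has longer to rebind, while the gap remains too brief for ordinary imaging. Consecutive runs can then be scored as one.

1. Plan for longer runs. For kinesin-1 with 3 kb of DNA, an increase of roughly a third to a half is a reasonable expectation. The evidence is thin, and RNA is more compact, so measure the factor for your own system. Choose illumination, movie lengths, and microtubule lengths that accommodate the tail even if the mean doubles.

2. Label the RNA in a second color and score colocalized runs separately. This step matters most, because many motors may carry nothing and will dilute a pooled result. Use those motors as the internal control.

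3. Apply the same minimum duration to both groups. Estimate each exponential mean by averaging the time beyond that minimum, and bootstrap the ratio of the means.

4. Interpret the ratio with τ_cargo = τ_bare/(1 − p), where p is the probability that cargo turns an escape into an unseen rebinding. This assumes brief gaps and unchanged intrinsic detachment. A ratio of 1.5 requires a p of only one third. Merged runs remain exponential, so a good fit does not exclude them.

5. Verify that velocity is unchanged and that RNA with adaptors alone does not stick to microtubules. Then try a shorter transcript with the same adaptor site, or higher salt. Either should shrink the ratio if rebinding is responsible.

Do not transfer the factor to anchored RNA under tension, where recoil exposes detachments as backward slips unless they are too small to resolve.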